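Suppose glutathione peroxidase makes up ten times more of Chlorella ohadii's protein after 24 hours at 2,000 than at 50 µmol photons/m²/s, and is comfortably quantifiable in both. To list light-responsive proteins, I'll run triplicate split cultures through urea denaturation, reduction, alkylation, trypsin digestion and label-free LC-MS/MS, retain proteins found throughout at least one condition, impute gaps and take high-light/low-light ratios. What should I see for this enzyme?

Let's start with what this workflow assumes. Urea digestion and label-free ratios work most readily on easily lysed material, such as cultured animal cells, with broadly similar proteomes across conditions. Our alga has a tough wall, so we should break it mechanically. But incomplete breakage mostly costs total yield, and we load equal amounts of peptide. To erase a tenfold change, extraction would have to discriminate against this enzyme about tenfold more in one condition, which is implausible for a small, typically soluble protein.

Next, normalisation assumes that most proteins stay put, whereas high light shrinks the antenna and remodels the chloroplast. If antenna proteins fell from, say, 20% to 5% of the total, everything else would rise about 1.2-fold. Median and total-signal normalisation could disagree by roughly that much, which is small beside ten.

Could the ratio just reflect near-absence in low light? That happens when the denominator is noise or an imputed value. Here the enzyme is comfortably quantifiable in both conditions, so it passes our filter and we divide one measured intensity by another. The ratio won't tell us how abundant it is relative to other proteins, or how much protection it provides, but our list needs neither.

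We should therefore see glutathione peroxidase retained and clearly increased, with a high-light/low-light ratio near 10, or about 3.3 on a log2 scale, allowing for ordinary label-free scatter. It belongs on the light-responsive list.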